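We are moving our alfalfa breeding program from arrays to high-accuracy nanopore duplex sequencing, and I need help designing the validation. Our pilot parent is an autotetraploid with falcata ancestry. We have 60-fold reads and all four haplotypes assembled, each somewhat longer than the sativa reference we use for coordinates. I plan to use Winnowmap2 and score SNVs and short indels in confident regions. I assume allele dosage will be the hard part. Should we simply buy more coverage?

Your haplotypes are longer than the reference, which suggests they contain sequence it lacks. Reads from that sequence get assigned to related repeats, sometimes at mapping quality 60 within confident regions. This can cost more than tetraploidy itself, and extra coverage can strengthen the false calls.

Make minimap2 your first choice. Winnowmap2 equals it on human data, but expect lower F1 in divergent plants. Run both, because that expectation rests on little evidence and truth sets made with minimap2 may flatter it.

1. Align each haplotype to the reference with minimap2, using asm20 for high divergence or asm5 if they prove close. Take truth variants only where all four align one-to-one.
2. Subsample your reads to several depths, map with each aligner, and use GATK HaplotypeCaller at ploidy 4. Require quality by depth of at least 2, or 5 for single-base indels. Avoid diploid-trained DeepVariant, which can miss over half of single-copy alleles.
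3. Calculate precision P, recall R and F1 = 2PR/(P+R), once for finding the allele and once for getting its dosage right. Keep SNVs and indels apart.
4. Inspect the mistakes. Good detection with poor genotypes means dosage is uncertain. Dispersed single-copy indels that multiply with coverage point to sequencing artifacts. Bunches of false SNVs despite high recall point to misplaced reads.
5. Before buying anything, simulate reads from your four haplotypes at about 10- and 30-fold. Run the pipeline on all of them, then on just those with more than half their bases originating in one-to-one regions. If precision recovers and added depth stops hurting, mismapping is the cause. This diagnostic may lower recall.
6. In that event, try a reference closer to falcata, tighter masks or a pangenome including similar haplotypes. None is a proven fix, so repeat the benchmark afterward.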